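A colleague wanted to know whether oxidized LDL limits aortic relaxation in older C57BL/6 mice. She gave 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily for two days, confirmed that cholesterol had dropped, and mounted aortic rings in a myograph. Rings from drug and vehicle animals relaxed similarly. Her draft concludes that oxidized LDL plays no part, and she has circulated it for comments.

The conclusion requires evidence that oxidized LDL (oxLDL) fell, and cholesterol shows only that 4APP acted. Wild-type mice can lose half their LDL while the remainder becomes almost twice as oxidized. Because 0.5 × 2 = 1, both sets of aortas may have had the same exposure. Support for this offset is limited and does not cover vascular function, so she should measure it in her own animals.

She should repeat the dosing, protect plasma immediately with EDTA and antioxidants, and assay equal volumes for apoB and for oxidized phospholipids with the E06 antibody, including native and oxidized LDL standards. Depletion means that oxLDL per mL falls beyond a cutoff based on assay precision and spread among vehicle mice. The E06/apoB ratio should be reported separately.

If there is no fall, she should also reduce oxidation, for example with mice lacking the oxidase Nox2, comparing 4APP with vehicle within each genotype. Should relaxation then improve, adding back oxLDL ought to reverse the improvement, whereas verified native LDL at equal apoB should not.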